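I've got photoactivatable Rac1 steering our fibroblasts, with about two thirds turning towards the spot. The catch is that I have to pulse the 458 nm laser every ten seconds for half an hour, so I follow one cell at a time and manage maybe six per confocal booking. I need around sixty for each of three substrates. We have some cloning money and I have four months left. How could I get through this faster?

I'd stimulate several cells at once before cloning anything. Plate sparsely, use a 20x objective, and put a stimulation region on each of four to six cells per field. Four at a time cuts thirty bookings to about eight.

Next, try pulsing every 30 seconds, since PA-Rac1's lit state has a half-life of roughly 40 seconds. If turning holds, cycle between two or three stage positions with autofocus. Move the spots as cells advance, spread each substrate across several days, and include light-insensitive C450A controls.

A slower mutant such as V416I may allow longer gaps, but active Rac1 spreads further from the spot and may blur steering, so keep that as a side project. Such mutations also raise dark activity in some LOV2 fusions, so first compare unlit cells with your current construct for extra ruffling and spreading. If your confocal can't handle multiple regions, spend the money on time on a widefield microscope with a micromirror illuminator.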